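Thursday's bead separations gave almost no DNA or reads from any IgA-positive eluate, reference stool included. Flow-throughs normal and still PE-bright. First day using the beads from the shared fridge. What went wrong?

My bet is the wrong beads, such as anti-APC or streptavidin instead of anti-PE. PE-bright flow-throughs mean staining worked but the coated bacteria weren't captured. Check Thursday's vial for specificity, expiry and compatibility with your magnet.

If it's correct, the beads may have been frozen or otherwise damaged, so replace them. Less likely, the columns weren't seated in the magnet.

Split one stained reference sample between the shared beads and a known good anti-PE vial, and check the eluates by flow before extracting. If both fail, check the magnet and columns, using FACS as a fallback.

Keep any unextracted flow-throughs cold, since you may be able to recapture the labelled cells with good beads. For final data, repeat from fresh aliquots, and don't count Thursday's flow-throughs as IgA-negative.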